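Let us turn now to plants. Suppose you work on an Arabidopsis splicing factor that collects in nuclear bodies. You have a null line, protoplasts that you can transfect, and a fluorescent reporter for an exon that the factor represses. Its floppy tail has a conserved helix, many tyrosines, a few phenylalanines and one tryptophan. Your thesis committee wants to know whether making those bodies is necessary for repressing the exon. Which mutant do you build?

A hasty experiment could blame lost bodies for damage done to something else. Strip out every aromatic around the helix, and you may remove residues with jobs of their own. Human TDP43 needs two tryptophans beside its helix for efficient skipping, yet condenses without them. Swap just its phenylalanines for serine, and condensation stops while splicing mostly survives. Your protein may divide the work differently, so find out. Start by turning its commonest type, tyrosine, into serine, and go further only if it still condenses. Alter the rarer types separately, and compare repression at equal expression.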